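Fragile molecules may undergo more changes during preparation than the one intended.

A kinase supplied to phosphorylate a peptide fused to the protein 14-3-3 probably also modifies serine in the linker between them. The linker can then occupy the binding groove and be mistaken for the peptide in crystallographic maps.

Hydrochloric acid, applied to unmask a protected group, can also exchange bromine for chlorine on a very electron-rich ring, probably through reversible bromination. The impurity looks much like the product by proton NMR.

Each preparation delivers a convincing impostor.

**Worked case**

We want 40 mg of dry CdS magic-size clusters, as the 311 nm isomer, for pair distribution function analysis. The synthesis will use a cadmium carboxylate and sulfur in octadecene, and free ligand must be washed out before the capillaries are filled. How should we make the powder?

Washing is our equivalent of the kinase or acid, and the impostor is the ordinary quantum dot. Clusters capped with the customary oleate can partly form dots during purification, making the structure seem larger and more ordered. The cause is unknown, so the remedy comes from experience.

Prepare the precursor with phenylacetic acid, and stop heating before dots nucleate. Since outcomes vary between laboratories, verify that each wash leaves the absorption peak in place, with nothing new at longer wavelengths. Even powder can switch to the 322 nm isomer at 50 °C, so dry without heating, store and measure cool, and recheck absorption afterwards.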